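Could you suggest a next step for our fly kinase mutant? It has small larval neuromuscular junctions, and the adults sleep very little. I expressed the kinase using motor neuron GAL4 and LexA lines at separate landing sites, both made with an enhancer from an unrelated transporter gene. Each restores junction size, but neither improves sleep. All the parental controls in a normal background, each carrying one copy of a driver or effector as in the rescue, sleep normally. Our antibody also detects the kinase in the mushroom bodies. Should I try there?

Your enhancer comes from an unrelated gene, and flies carrying either driver alone sleep normally. Split rescue needs extra caution when the drivers contain a piece of the studied gene's own regulatory DNA, which can itself cause the defect that remains. That does not apply to your lines, so pursue the other cells. Express the same cDNA in mutant mushroom bodies, keeping your usual parental controls, and knock the kinase down there in normal flies. If rescue restores sleep and knockdown shortens it, you have good support for that site.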